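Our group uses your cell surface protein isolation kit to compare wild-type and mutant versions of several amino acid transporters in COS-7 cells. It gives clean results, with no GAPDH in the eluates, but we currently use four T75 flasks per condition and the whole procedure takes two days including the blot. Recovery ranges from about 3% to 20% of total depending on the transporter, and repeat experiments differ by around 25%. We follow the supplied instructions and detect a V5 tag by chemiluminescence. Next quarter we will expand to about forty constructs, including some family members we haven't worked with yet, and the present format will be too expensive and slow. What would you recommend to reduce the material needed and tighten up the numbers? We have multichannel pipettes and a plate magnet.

I'd move to one six-well plate well per sample, with streptavidin magnetic beads in 96-well format.

Label with 1 mL of fresh 0.5 mg/mL sulfo-NHS-SS-biotin for 30 minutes on ice, quench, and lyse in 200 µL. Start with 100 µg cleared lysate and 50 µL beads for an hour, wash four times, and elute in sample buffer with 50 mM DTT at 37°C for 30 minutes, since boiling aggregates transporters.

For tighter numbers, switch to fluorescent V5 detection, normalize eluate/input ratios to wild type on every plate and gel, and average three independent transfections.

First compare your 3% and 20% transporters against the kit, doubling the beads to check capacity. Pilot each new family member too, keeping the GAPDH and no-biotin controls. Biotinylation can miss surface proteins lacking exposed extracellular lysines, so check predicted structures, including mutants. Use 10 cm dishes for weak ones with exposed lysines, and otherwise quantify confocal colocalization with a plasma membrane marker, confirmed by fractionation.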